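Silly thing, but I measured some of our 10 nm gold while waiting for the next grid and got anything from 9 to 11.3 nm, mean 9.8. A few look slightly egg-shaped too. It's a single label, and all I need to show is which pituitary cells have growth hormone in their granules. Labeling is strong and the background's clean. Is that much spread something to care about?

No, that's normal for 10 nm gold. The stated size is a nominal average, and a mean of 9.8 nm with a range of 9 to 11.3 nm is a good, tight preparation. Colloidal gold grows as tiny crystals, so a few egg-shaped particles are expected too. Some of your spread is probably just measurement, since a pixel either way counts at that scale.

Size would matter if you were distinguishing two similar golds in a double label. Your result depends on where the particles sit, and strong granule labeling on a clean background, with neighboring cell types unlabeled, is just what you want to show. Carry on with the same conjugate, and try to catch a labeled cell beside one with unlabeled granules, which gives your figure its own negative control.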